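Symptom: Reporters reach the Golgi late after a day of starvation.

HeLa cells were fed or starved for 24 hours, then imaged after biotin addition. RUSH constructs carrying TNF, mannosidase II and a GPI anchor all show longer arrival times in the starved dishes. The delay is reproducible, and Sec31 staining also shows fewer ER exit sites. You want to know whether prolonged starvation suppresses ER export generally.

Possible causes: Export may be slower, but arrival time also includes biotin uptake and unhooking. All three constructs share those steps, so their agreement cannot exclude slow release. After prolonged starvation, RUSH can remain delayed while other assays look normal. The staining does not settle this, because exit-site counts and COPII abundance can fall while transport recovers.

What to do:

1. Set up fed, 2-hour-starved and 24-hour-starved cells for every assay. Brief starvation shows whether each can detect slowing. Do not assume your cells recover by 24 hours.
2. Alongside RUSH, run a fluorescent secretory cargo fused to self-aggregating mutant FKBP. Release it with 50 µM synthetic FKBP ligand (SLF). Deliver each trigger in the condition's own medium.
3. Include a cargo with no trigger, such as ERGIC-53 SNAP-tagged at its native locus. Image every few seconds under inclined illumination. Track new peripheral puncta, align them at appearance, and compare initial intensity slopes. Treat these as a proxy, since ERGIC-53 also recycles.
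4. For released cargoes, record Golgi intensity G about every minute until it peaks. Use a Golgi marker, as starvation fragments the organelle.
5. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if the residuals require it. The half-time is ln(2)/k.
6. Start with about 20 cells per condition and three independent experiments. Report starved-to-fed ratios with confidence intervals separately for each assay.

Interpretation: General slowing requires agreement between both release systems and the endogenous cargo. Report a delay confined to RUSH as specific to those cargoes or that assay.

Such a delay could reflect release or cargo sorting. Two sensible but untested checks are to raise biotin until the kinetics stop changing in each condition, and to put one cargo in both release systems. A delay that follows the release system suggests an artefact.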